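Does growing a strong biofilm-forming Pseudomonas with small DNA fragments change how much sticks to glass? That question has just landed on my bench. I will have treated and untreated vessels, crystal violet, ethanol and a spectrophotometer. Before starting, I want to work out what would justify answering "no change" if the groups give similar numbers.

The natural first move is to read the ethanol extracts and, if they match, run more replicates to be sure. That would only repeat the same blind spot. Robust Pseudomonas biofilms on glass retain extra crystal violet after growth with low-molecular-weight DNA, while their ethanol extracts stay close to controls. I need to measure what stays behind.

After an hour in ethanol and a reading at 570 nm, I will drain the vessels and keep them. Leftover color would be a useful warning, but I won't treat a clean appearance as proof of recovery. Every treated and untreated vessel then gets the same volume of 10% v/v acetic acid for 1 hour, and I read again. That hour can uncover about a twofold difference in residue.

Extra dye might mean a denser ring or DNA holding the stain, so I would count attached cells independently before claiming more cells. For this job, I will compare the groups within each solvent and withhold "no change" unless they match in both.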